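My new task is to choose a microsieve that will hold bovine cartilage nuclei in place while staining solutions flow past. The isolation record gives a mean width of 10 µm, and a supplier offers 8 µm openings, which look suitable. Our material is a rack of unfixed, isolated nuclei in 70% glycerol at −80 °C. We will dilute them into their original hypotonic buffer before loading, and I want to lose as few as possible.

That 10 µm predates the freezer, and I cannot count on dilution bringing it back. Nuclei stored like ours can stay about a quarter narrower and a third shorter. My estimate is 0.74 × 10 = 7.4 µm, so many could slip through.

That factor is only a guide from adhered human nuclei, and ours may be rounder in suspension. I will measure at least 20 thawed nuclei in loading buffer at our actual loading time, then choose openings comfortably below the small end of that distribution.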